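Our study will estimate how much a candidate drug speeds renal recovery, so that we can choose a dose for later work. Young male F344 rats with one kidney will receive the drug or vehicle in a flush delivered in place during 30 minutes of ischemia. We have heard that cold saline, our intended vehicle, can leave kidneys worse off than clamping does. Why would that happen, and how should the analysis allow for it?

The cause is unresolved. Saline may aggravate cell swelling when sodium pumps fail, or it may simply fail to prevent procedural damage that histidine-tryptophan-ketoglutarate (HTK) solution limits. Extra vessel surgery could also contribute to the gap from clamping. The fluid does matter, since HTK produces a smaller urea rise over the first three days with identical surgery. A dose selected in saline might therefore be one that only offsets avoidable injury.

The vehicle will be HTK at 4 °C, once drug compatibility is confirmed. Because results differ between labs, we will check it against concurrent 4 °C saline and unflushed incision-and-repair groups, with sham and clamp-only references. Ischemia time and flush pressure will be matched.

Each group will contain about 16(s/d)² + 1 rats plus losses, where d and s are the pilot's day 1 difference and standard deviation. We will analyze urea and creatinine at baseline and on days 1, 3 and 5, and blinded necrosis scores on days 3 and 5.

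We will select the dose by its improvement over HTK alone, and report its difference from unflushed surgery alongside.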